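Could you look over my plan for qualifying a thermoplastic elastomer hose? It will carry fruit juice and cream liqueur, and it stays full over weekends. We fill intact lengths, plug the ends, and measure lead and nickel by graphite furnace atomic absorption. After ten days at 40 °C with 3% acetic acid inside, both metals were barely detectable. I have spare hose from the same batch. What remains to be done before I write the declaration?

The essential addition is a set of hoses filled with 50% ethanol. Your data address the juice, but elastomers can shed much more lead or nickel into ethanol than into acid, so even a barely detectable result says little about the liqueur. That difference arises between material and liquid, and neither filling the hose nor using a furnace removes it.

1. Fill fresh replicate lengths with 50% ethanol, matching the wetted area and volume of the acid run, and seal them well.
2. Hold them at 40 °C for the full ten days, since lead can be unmeasurable after one day and excessive by the end.
3. Take ethanol blanks, including the plug material, through every stage.
4. Acidify the recovered liquid, evaporate the ethanol and restore the volume. Check spike recovery on your furnace and establish separate quantification limits for this liquid.
5. For each metal, compare whichever result is greater, acid or ethanol, with the limit.

Until then, declare the liqueur use untested. Ethanol is an uncertain stand-in for the real drink, so check a failure in the liqueur before abandoning the hose.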